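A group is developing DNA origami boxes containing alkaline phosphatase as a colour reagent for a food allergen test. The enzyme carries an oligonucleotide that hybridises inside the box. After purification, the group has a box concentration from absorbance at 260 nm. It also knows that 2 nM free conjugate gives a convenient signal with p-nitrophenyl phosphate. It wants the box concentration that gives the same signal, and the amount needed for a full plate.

The answer follows from what each instrument counts.

For free conjugate at concentration E, the blank-corrected initial slope is v(free) = aE, where a is the rate per unit concentration under the chosen conditions.

DNA absorbance gives the concentration C of all boxes, occupied or otherwise. If a box holds n enzymes on average, each working at f times its free rate, then v(box) = nfaC. Dividing one rate per mole by the other gives:

r = [v(box)/C] / [v(free)/E] = nf.

Equal slopes therefore require C = E/r. Simply using 2 nM boxes assumes that nf equals one, which absorbance cannot establish. The equation also shows that r already includes occupancy, and that a low r does not prove that each enzyme has slowed.

Nor can r be borrowed. With horseradish peroxidase, open tubes at pH 5 can have r near 0.2 with oPD and lower with TMB, despite four capture strands. In well-loaded closed cages, its turnover can approach ten times the free value with ABTS at pH 7.5. The picture varies between laboratories, the cause is untested, and phosphatase may behave differently again. Obtain r directly as follows.

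1. Assay boxes at about 0.1, 0.3, 1, 5, 10, 20 and 40 times E with the intended substrate and buffer.
2. Alongside them, assay free conjugate mixed with empty boxes that cannot bind it, matching pH, salts and solvent.
3. Take boxes without capture strands through loading and purification. The derivation assumes that leftover free enzyme contributes nothing, and this control tests that assumption.
4. Compute r from linear initial slopes across independent loadings.
5. Set C = 2/r nM and confirm the colour at the planned reading time.
6. Use pmol = nM × µL per well × wells / 1000. For 96 wells of 100 µL, this is 19.2/r pmol. Add pilot and repeat material, then divide by fractional recovery to size the scaffold order.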